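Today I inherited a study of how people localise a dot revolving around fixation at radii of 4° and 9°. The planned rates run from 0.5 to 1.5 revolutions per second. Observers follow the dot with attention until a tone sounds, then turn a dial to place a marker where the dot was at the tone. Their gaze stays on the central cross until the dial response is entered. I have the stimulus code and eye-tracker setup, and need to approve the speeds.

The outer dot reaches about 85°/s, so I should think about what produces the response. If saccade landing points were the measure, that would be much too fast. Saccades aimed at a revolving target fall short well before attentional tracking fails, apparently because of how the movement is programmed. I would then limit linear speed to around 20°/s to keep amplitude near 85% of the radius.

Here, though, gaze stays on the cross and the answer comes from a dial. No saccade is aimed at the dot, so saccadic undershoot cannot enter the measurement, and that ceiling does not apply. Imposing it would only throw away useful conditions.

The relevant constraint is the ordinary one, that observers must be able to follow the dot with attention. That limit is about 2 rev/s at either radius, and our fastest condition is below it. I'll approve 0.5 to 1.5 rev/s on both orbits, confirm during practice that each observer can track the dot, exclude fixation breaks as usual, and analyse the dial settings as planned.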